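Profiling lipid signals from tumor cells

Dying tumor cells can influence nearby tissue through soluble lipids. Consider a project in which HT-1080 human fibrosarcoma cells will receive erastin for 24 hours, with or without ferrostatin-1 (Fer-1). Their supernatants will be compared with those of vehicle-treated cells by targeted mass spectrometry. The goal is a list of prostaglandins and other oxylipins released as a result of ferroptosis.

A vehicle culture seems a natural reference for both rescue and release, but it can mislead on either count.

For rescue, the difficulty is that Fer-1 can move the baseline. Healthy Pfa1 mouse fibroblasts release less prostaglandin when kept in 1 µM Fer-1 for 72 hours. Under those conditions, a return to vehicle levels cannot establish ferroptosis dependence, even if the rescue is real. The effect cannot be assumed for HT-1080 cells at 24 hours, so test it directly.

Begin by giving uninduced cells Fer-1 at the working concentration for the full period. Compare each analyte with vehicle, making sure the assay could quantify a decrease. Count cells in both groups to learn whether cell number explains any difference.

Where the baseline drops, calculate erastin's fold effect twice, once over vehicle and once, for inhibitor-treated cultures, over Fer-1 alone. Compare these using the erastin-by-Fer-1 interaction on log concentrations. This analysis is a reasoned first attempt without an established record in this application. Follow it by measuring the same prostaglandins in cells protected by FSP1 overexpression, including a group without erastin, since FSP1 might also reduce basal output. Both interventions suppress lipid peroxidation, so agreement points to that process without showing that death is required.

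For release, the difficulty is that medium already contains oxylipins and living cells deplete many of them. A higher level around dead cells may represent unconsumed material, perhaps mixed with some release. Incubate cell-free medium for the same 24 hours and assay it identically. This reveals net accumulation, though it cannot give separate rates of production and removal.

Build the final list one compound at a time. Use Fer-1 alone as the rescue reference when it lowers a quantifiable baseline, and require an increase over medium when medium exceeds live-cell supernatant. Otherwise, use the ordinary vehicle comparison.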